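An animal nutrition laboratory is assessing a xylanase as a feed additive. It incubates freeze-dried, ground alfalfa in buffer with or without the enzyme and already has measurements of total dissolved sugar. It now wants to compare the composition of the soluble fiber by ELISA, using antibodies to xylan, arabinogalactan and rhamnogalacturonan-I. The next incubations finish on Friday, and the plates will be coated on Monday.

Most people would first boil the tubes so that nothing changes over the weekend.

Question 1. Why could that misrepresent the soluble fiber?

In un-pretreated plant material, as little as 5 minutes at 95 °C can remove much of the dissolved arabinogalactan and rhamnogalacturonan-I signal. These glycans probably precipitate along with proteins attached to them, in which case boiling only the supernatant would lose them too. If every control is boiled, the feed simply appears to release little of either. The evidence is limited and comes from grasses in buffer containing albumin, so the effect in alfalfa needs checking. No correction factor exists.

Question 2. What should the laboratory do instead?

It should chill, clarify and freeze. The run needs enzyme-only blanks, replicate alfalfa controls without enzyme, and an additional set of those controls that is heated. On Friday, cool the digests on ice for 5 minutes and centrifuge at 4,000 × g for 15 minutes at 4 °C. Pass the liquid, still cold, through low-binding 0.2 µm filters. Snap-freeze it in single-use aliquots and store it at −80 °C, lyophilizing if it is too dilute. Measure total sugar in one aliquot. On Monday, thaw the others on ice and dry 300 ng of glucose equivalents in each well, such as 50 µL at 6 µg/mL. A comparison of amounts released would use equal dilutions instead.

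Question 3. How should it decide whether any aliquots may be heated?

Heating is acceptable for an antibody group only if heated and unheated controls differ by no more than replicate variation. To see whether it is needed, add a little soluble xylan to a clarified control and coat it with and without freshly added xylanase. A drop with enzyme indicates digestion during drying. In that event, read xylan from heat-inactivated liquid and the other glycans from unheated liquid. Because short oligosaccharides wash off plates, confirm hydrolysis separately with a reducing-sugar assay.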